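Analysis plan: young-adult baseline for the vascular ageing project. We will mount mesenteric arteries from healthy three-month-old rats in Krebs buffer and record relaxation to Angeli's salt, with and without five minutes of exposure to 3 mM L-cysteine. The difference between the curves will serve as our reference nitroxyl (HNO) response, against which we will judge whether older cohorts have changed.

All cohorts will be tested with EDTA in the buffer, starting near the conventional 26 µM and adjusting as needed. Without a chelator, this cysteine treatment fails to inhibit Angeli's salt in healthy rat mesenteric arteries, although it works in diabetic ones. EDTA restores the inhibition, and omitting it could give a false baseline that distorts every age comparison.

Either a lower pEC50 or a smaller maximum will count as inhibition, supporting HNO involvement without proving it. Any chelator-free null lacking its own working positive control will be classed as inconclusive and excluded from the baseline.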